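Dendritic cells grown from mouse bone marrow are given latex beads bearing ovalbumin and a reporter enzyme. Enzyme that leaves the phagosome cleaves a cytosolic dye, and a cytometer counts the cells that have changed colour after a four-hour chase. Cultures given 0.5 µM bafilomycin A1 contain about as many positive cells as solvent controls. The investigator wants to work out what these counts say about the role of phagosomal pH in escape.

The dose of bafilomycin is known here, but the pH it produced was never measured. Phagosomal pH reflects a balance of proton pumping, leakage, consumption and buffering, so a little surviving pump activity can still lower it. If a mild drop suffices for escape, treated and control cells can give equal counts even though escape needs acid.

It follows that acidity needs its own measurement. Couple pHrodo to matching beads, coat them with ovalbumin and sample across the chase. Stain external beads with antibody on ice, exclude them, and read the chilled, living cells at once. Include untreated cultures, since some dendritic cells naturally keep phagosomes near neutral.

Each reading consists of a starting signal S plus a rise caused by acidification. For drug reading D and vehicle reading V, the rises are D − S and V − S. The fraction of the response remaining is therefore R = (D − S)/(V − S). Thus D can lie far below V while R remains positive. Fluorescence is not linear in pH, so actual pH requires ionophores and known buffers.

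Removing the remainder calls for a different mechanism. Ammonium chloride supplies ammonia, which takes up protons inside the compartment. Maintain the lowest concentration that flattens the signal, verify that the dye assay still works, and measure escape beside vehicle and bafilomycin.

The counts also compress differences, because a cell scores positive once enough dye is cleaved. Titrate enzyme at fixed total protein in single-bead cells to find the detectable reduction.

The conclusions now follow. Escape under both treatments, with neutrality verified, makes acidification dispensable within that limit. A block by both supports a requirement. A block by base alone suggests that mild acidity may matter, though swelling and trafficking changes remain alternatives. The present counts show at most that strong acidification is unnecessary. No threshold is established and reports conflict, so these cultures need their own test.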